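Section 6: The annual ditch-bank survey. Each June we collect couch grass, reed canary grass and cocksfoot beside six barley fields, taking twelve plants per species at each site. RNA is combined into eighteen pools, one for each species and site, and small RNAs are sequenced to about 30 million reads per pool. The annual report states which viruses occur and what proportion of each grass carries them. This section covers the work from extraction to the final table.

Never enter an infection count from sequencing alone. A deep library can look negative when most or all of its plants are infected, because viral small RNA yield varies enormously with virus abundance and host silencing. One twelfth of a strong pool's signal is therefore no detection limit for another pool.

1. **Freeze spare tissue and an aliquot of each extract before pooling.** Counting requires individual plants.
2. **Compile candidates from all contigs and previous local surveys.** Keep the database current with regional discoveries, since a virus may assemble poorly or nowhere this year.
3. **Map all libraries to all candidates.** Log contigs, coverage and reads per million (1,000,000 × mapped/total). Flag viruses meeting two of three criteria: a contig, coverage above 60%, and more than 200 reads per million. This standardizes detections but cannot establish absence.
4. **Run RT-PCR for every candidate on all eighteen pools.** This step matters most, because skipping sequencing-negative pools leaves their infections uncounted. Compare primers with our assemblies first so that local variants amplify.
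5. **Verify the results.** Include positive and negative controls, sequence products, and re-extract unexpected positives. Host sequences and contamination can both produce bands.
6. **Test all twelve plants from each RT-PCR-positive pool.** Report positives divided by plants tested, with a binomial interval. A positive pool guarantees only one infected plant, and symptoms are unreliable for counting.
7. **Examine read lengths when assays disagree.** Many 21–22 nucleotide reads spanning the genome support active silencing. Sparse reads of mixed length, or peaking at 24 nucleotides, also occur in RT-PCR-positive pools and should not be discarded as noise.
8. **Label unfinished work.** Sequencing-negative pools without RT-PCR are "not detected by small RNA sequencing; number infected undetermined." A zero or an interval would imply a count that nobody made.

Miss rates rest on little evidence and may differ with host or with total RNA sequencing, so log assay disagreements each year. Describe insect-associated viruses as "RNA detected," because RT-PCR does not demonstrate replication in the grass.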